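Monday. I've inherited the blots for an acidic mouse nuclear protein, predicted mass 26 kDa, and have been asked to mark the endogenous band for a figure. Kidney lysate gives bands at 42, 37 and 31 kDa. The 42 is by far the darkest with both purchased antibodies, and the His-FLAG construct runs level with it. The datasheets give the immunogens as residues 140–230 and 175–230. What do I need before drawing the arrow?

A pattern like this can come from an abundant target, but also from an abundant bystander that both antibodies recognize. My immunogens share residues 175–230, so I really have one opinion. The construct adds little, because its tags may hold it back more than their mass suggests. My protein could well be the 37 or the 31, and each of the three bands needs its own test.

I'll order an N-terminal antibody. Then I'll run empty-vector, untagged and tagged transfections in adjacent lanes and probe for the protein itself. The untagged product will tell me where to look. I should also check mRNA data for a richer tissue than kidney, in case I'm missing the target entirely.

Depletion matters most. I need knockdown and parental mouse cells, loaded equally and probed with all three antibodies, and I'll confirm the knockdown by RT-qPCR myself.

The arrow goes on whichever band drops with every antibody and fits the untagged position. Being lower earns a band no credit. Until then, the legend gets apparent sizes only.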